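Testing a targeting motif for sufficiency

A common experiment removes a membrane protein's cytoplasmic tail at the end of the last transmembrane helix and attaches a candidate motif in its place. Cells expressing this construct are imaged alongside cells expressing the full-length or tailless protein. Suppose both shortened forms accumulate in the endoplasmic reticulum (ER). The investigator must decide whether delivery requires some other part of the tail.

The cut lies flush with the helix. Lysines or arginines just beyond that point help seat it in the membrane, following the positive-inside rule, and losing them can strand a protein whose motif works. Restoring the whole tail cannot reveal this, because everything returns at once.

Check whether the first basic residue was deleted. If so, compare four constructs: the bare truncation, and versions adding the motif, the native basic residue, or both. Place a small tag on the opposite terminus, since a fluorescent protein at the cut may conceal retention. Rescue only with both suggests that the junction masked the motif. A neutral residue in the same position separates charge from spacing. Restore larger elements in separate constructs.

Divide background-subtracted destination signal by whole-cell signal, and compare with full-length, untargeted and ER-resident references. Exceeding the ER reference supports escape, but specific targeting requires exceeding the untargeted one.

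Support for this control comes from one receptor, and rescue may be partial. Until it is run, report retention as inconclusive about sufficiency.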